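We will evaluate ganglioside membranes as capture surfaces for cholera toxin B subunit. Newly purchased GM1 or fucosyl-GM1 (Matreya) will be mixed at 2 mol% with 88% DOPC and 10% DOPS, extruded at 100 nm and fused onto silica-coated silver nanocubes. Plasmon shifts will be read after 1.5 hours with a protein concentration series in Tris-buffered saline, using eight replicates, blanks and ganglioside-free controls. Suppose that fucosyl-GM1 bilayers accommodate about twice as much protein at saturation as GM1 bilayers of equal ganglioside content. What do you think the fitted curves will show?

The plasmon shift reports the change in refractive index near the nanocube surface, so it is approximately proportional to bound protein mass. Both membranes have the same supporting lipids and bind the same protein at nearly the same distance from the silver. The extra fucose contributes little and is already present in the baseline. A twofold difference in loading should therefore carry through to the signal.

There is also room for that difference. At roughly 0.7 square nanometres per lipid, 2 mol% gives one ganglioside per 35 square nanometres. A pentamer occupying five gangliosides and covering roughly 30 square nanometres would give under 20% surface coverage. Doubling this is feasible if each pentamer engages fewer gangliosides on average, so equal receptor content need not mean equal capacity.

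One possible concern is that degraded GM1 could lower its plateau, which ganglioside-free controls would not reveal. To create a twofold gap by itself, however, degradation would have to remove about half the functional GM1 while sparing the fucosyl-GM1. Gangliosides are stable under normal storage, both stocks are newly purchased, and extrusion and incubation in Tris-buffered saline provide neither the acid nor the sialidase that would readily remove sialic acid. A loss of a few percent would barely alter the ratio.

Slow equilibration is another consideration, since 1.5 hours may be insufficient at the lowest protein concentrations. That could shift the apparent half-saturation values, but binding is much faster at the high concentrations that define the plateaus.

The fitted curves should thus both rise and saturate, with fucosyl-GM1 reaching a maximum shift about twice that of GM1 and the ganglioside-free controls remaining near baseline. The higher plateau indicates greater capacity and does not imply tighter binding, so GM1 may still reach half-saturation at a similar or lower protein concentration.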